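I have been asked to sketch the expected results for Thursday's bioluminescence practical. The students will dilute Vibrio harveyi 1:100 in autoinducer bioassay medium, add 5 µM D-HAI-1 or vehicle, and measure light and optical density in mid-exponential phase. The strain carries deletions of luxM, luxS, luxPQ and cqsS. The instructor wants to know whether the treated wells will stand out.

Could one signal be too little? In ordinary luxM luxS cells read early, empty receptors keep phosphorylating the shared relay, so HAI-1 alone gives roughly 0.1% of AI-2's light, although it can double a low-dose AI-2 response. But this strain lacks the AI-2 and CAI-1 receptors. Neither can oppose HAI-1, and accumulating CAI-1 will go unsensed.

I will sketch strong induction over vehicle, plotted as blank-corrected light divided by optical density. Response sizes differ between labs, so I will check a few wells before class.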